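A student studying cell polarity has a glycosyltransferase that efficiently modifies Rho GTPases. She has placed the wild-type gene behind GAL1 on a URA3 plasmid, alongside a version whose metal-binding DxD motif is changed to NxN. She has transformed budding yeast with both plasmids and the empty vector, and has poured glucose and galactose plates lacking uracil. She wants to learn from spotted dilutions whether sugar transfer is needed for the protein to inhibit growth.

Start with what determines a spot's growth. In a simple model, modification rate equals aE, where a is activity per molecule and E is enzyme abundance. Growth fails when aE exceeds a threshold T. If the mutant retains a fraction r of normal activity, its rate is raE. The strains therefore separate only when

raE < T < aE, or equivalently T/a < E < T/(ra).

Glucose leaves E small but above zero. For a potent enzyme, T/a is tiny, so leak can fall inside this window. Galactose raises E by orders of magnitude and can carry it beyond T/(ra). Both strains then fail, although all inhibition in this model is catalytic. Reading only galactose, with glucose as a loading control, would give the wrong answer.

The procedure follows from this.

1. Grow fresh, independent transformants in selective glucose medium. Raffinose raises E and may select suppressors. Note any small or scarce wild-type colonies.
2. Match cultures at an OD600 of 1.0, since neither plate can verify loading, and dilute in fivefold steps.
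3. Spot 4 µL of all three strains on both media, and incubate at 30°C for three to five days.
4. Score glucose first, using each plate's vector as its reference. A displacement of k steps represents roughly a 5^k-fold difference.
5. Find the window. Inhibition of wild type alone on glucose supports catalytic dependence, even if galactose stops both. If both grow normally on glucose, read galactose. Failure of both there is inconclusive and calls for intermediate expression from a titratable promoter. If both fail on glucose, lower copy number or promoter strength.

The model rests on qualitative observations of a few related enzymes in one strain, with leak and residual activity inferred. Abundant mutant protein could also harm cells noncatalytically. Confirm its expression after brief induction, then measure r in vitro or add another active-site substitution. Recovery on galactose at similar protein abundance would implicate residual catalysis.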